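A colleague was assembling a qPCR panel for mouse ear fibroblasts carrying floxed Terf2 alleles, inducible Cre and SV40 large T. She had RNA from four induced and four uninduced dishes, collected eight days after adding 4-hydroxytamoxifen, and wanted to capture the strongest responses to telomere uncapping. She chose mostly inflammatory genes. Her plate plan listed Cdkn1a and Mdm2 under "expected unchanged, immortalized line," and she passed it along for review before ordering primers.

The review asked her to move both genes to "expected up." Her plan treats the line as though it had no p53, but large T only restrains the protein and leaves the gene in place. Days of signaling from many uncapped chromosome ends probably activate enough p53 to overcome that restraint. Cdkn1a could be one of her strongest responders, and the cells may stop dividing. Mdm2 should rise too, although the amount is less certain.

She should add Gdf15, because Cdkn1a can rise without p53 and agreement among several targets is more convincing. Each should be measured against the uninduced dishes. She should also confirm by blot that TRF2 and its partner RAP1 have fallen, and plate a colony assay to detect cells that escaped deletion, since these could overgrow the dish and dilute the signal.

The evidence behind this prediction is limited and supports only a direction, so her own qPCR must settle the size. Until then, she should not explain any flat gene by saying that p53 is inactive.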